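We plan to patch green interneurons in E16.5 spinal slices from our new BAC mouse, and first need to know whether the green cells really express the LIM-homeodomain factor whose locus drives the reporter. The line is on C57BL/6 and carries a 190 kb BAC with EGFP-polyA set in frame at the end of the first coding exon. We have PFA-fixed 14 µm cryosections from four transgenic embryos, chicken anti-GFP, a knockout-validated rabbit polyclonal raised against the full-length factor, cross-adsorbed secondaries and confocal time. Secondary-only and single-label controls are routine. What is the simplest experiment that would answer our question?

We could stain for GFP and the factor tomorrow and count double-positive cells, so let's consider whether that count would mean what we need. Bleed-through and secondary cross-reaction are covered by our routine controls. Four embryos and confocal sections are enough to score individual cells. EGFP can persist after a gene switches off, but that would give green cells lacking the factor, which is exactly the sort of mismatch we want to detect.

The construct is more awkward. Because EGFP sits in frame at the end of the first coding exon, our green cells should make a fusion carrying the factor's own N-terminus. Our polyclonal was raised against the whole protein and may well recognise that piece. If so, any cell expressing the transgene could stain for the factor, even where the endogenous gene is silent. Knockout validation does not help, since the knockout tissue never contained this fusion. Nor can we rely on nuclear staining, as a small EGFP fusion can enter the nucleus. A very short exon would make the risk smaller, but in several genes of this family it encodes much of a LIM domain, and we have no epitope map.

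So we need to detect something the reporter does not make. An antibody against the C-terminus would serve, but we would have to find and validate one. The downstream exons offer an easier target. They remain in the BAC, yet lie beyond the inserted polyA signal, so transgene transcripts should largely stop before reaching them. Our fixed cryosections should be suitable for detecting that RNA.

We'll run fluorescent in situ hybridisation with probes confined to the downstream exons and 3′ UTR, followed by chicken anti-GFP, and score the fraction of green cells that are positive in each embryo, in the region we intend to patch. We are fairly confident this will report endogenous expression, whereas near-perfect overlap with the rabbit antibody could have been the reporter detected twice.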